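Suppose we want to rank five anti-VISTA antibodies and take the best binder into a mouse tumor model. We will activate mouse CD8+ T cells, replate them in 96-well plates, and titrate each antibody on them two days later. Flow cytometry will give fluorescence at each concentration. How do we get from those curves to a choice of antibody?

Activated mouse CD8+ T cells lose surface VISTA within a day of dilution below about 3 × 10⁶/mL in 96-well plates, while dense cultures keep it for at least three days. Specific fluorescence scales with available VISTA times the fraction bound. Routine replating therefore flattens every curve, however good the antibody.

It follows that you should replate at 3 × 10⁶ live cells/mL. Conditioned or oxygen-depleted medium may be what sustains expression, so carry some old medium over and restain the day after feeding or washing. Confirm VISTA with a validated antibody just before titrating, and rank candidates only on positive cells.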